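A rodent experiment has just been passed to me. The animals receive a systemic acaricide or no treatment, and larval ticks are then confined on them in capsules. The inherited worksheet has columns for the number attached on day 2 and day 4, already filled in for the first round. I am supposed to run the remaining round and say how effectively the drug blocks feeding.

I should base efficacy on the replete larvae each animal drops, and follow those larvae through their molt. Subtracting the worksheet columns would tend to make the drug look too good. The microscope misses many feeders, killed larvae stay attached, and latecomers hide departures. For round one, I can describe net detachment but must say that completed feeding went unmeasured.

For round two, I'll put 40 larvae on each of ten treated and ten control animals, housed individually in wire cages over water. Starting that day, I'll search twice daily through day 4, continuing if any are still feeding, and separate flat larvae from replete ones. With C and T as mean replete yields per control and treated host, efficacy is 100 × (C − T) / C. About eight weeks on, I'll substitute nymph counts.

Each host is one replicate. I'll record which ones yield survivors and measure plasma drug, since one badly dosed animal might explain them all. Finally, I'll check that every control yielded replete larvae and that both groups have similar fractions unaccounted for.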